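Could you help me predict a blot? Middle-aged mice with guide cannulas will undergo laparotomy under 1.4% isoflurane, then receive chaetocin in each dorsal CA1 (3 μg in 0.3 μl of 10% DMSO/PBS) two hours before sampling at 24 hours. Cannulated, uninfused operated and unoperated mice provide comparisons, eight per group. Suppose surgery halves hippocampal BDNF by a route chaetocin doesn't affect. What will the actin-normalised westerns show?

With unoperated mice set to 1.0, surgery gives 0.5. Since chaetocin leaves that route intact, an apparent rescue would require a separate effect that doubles the remaining BDNF within two hours.

Chaetocin could independently relieve Bdnf repression by inhibiting H3K9 methylation. However, existing methyl marks must first be removed, and transcription and translation must follow. Two hours is short for doubling protein this way, especially if the lysate includes hippocampus beyond the infusion site. The nominal concentration, about 14 mM, is also likely to exceed solubility in 10% DMSO. Precipitation would limit delivery, while local toxicity would be unlikely to raise total BDNF much this early.

The infusion itself is another candidate, because only the drug group receives it. Yet each side gets just 30 nl of DMSO, which dilutes quickly, and all groups share the cannulation injury. Local BDNF induction is possible, but a doubling across the sample, or a comparable change in actin, is unlikely.

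The westerns should therefore show BDNF/actin near 1.0 in unoperated mice and near 0.5 in both operated groups, with similar actin bands and no substantial rescue. Any modest rise with chaetocin would need vehicle-infused and unoperated chaetocin groups before it could be interpreted as reversing the surgical effect.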